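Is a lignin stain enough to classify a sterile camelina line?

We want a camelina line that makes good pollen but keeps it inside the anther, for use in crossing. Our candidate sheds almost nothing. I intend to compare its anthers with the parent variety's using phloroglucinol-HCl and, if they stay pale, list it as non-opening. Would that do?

No, you need to see the opening and the pollen directly. In the Arabidopsis mutant cand1-3, anthers that hardly stain still open normally, and shedding is poor because most grains abort. That doesn't establish the same for camelina, but it is a reason to check.

Take at least three plants each of candidate and parent. Examine toluidine blue sections from before septum breakdown through the parent's anther opening, equivalent to Arabidopsis stages 11 to 13. Also treat intact anthers with Alexander stain, which leaves aborted grains green. Accept the line only if its anthers remain closed around full, purple grains.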